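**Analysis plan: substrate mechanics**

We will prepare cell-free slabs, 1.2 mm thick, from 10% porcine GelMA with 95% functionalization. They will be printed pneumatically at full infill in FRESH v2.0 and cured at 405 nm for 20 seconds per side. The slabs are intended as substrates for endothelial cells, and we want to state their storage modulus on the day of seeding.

The reported modulus will come from prints after bath removal. Molded samples cannot stand in for them, because this ink prints more than ten times softer than it casts and swells about twice as much. On seeding day, we will measure G′ at 37 °C in three independent batches, beside same-batch castings matched for thickness, light exposure and rinsing. Cast values will appear separately. Cast G′ divided by 15–20 will serve only for early planning, and the substrates will be described by the mean and spread of the printed values.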